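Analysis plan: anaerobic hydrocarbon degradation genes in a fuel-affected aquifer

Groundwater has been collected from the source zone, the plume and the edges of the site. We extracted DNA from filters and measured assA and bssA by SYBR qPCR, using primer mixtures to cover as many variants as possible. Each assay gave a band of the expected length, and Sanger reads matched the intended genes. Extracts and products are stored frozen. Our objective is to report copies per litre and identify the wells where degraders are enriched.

SYBR fluorescence counts all double-stranded product, and broad primers can amplify unrelated genes from environmental DNA. Products of similar length share a band, and individually rare sequences disappear in a Sanger trace. Both checks can therefore pass when most distinct sequences cannot be identified as target. We will treat our counts as potentially inflated until the following work is complete, with the first two steps taking priority.

1. We will assay uncontaminated wells from this site. Values near that background will not be called enrichment, even if they exceed the detection limit.
2. We will deep-sequence products from high, low and background wells, placing adapters on every primer and retaining the qPCR proportions.
3. Reads will be merged, quality-filtered, clustered at about 97% identity and searched against a general nucleotide database, which allows unrelated genes to be recognised.
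4. Candidates must initially reach 70% identity and coverage against a known target. We will read their annotations and place them in a tree with verified references and pyruvate formate lyase as the outgroup.
5. Clusters will be classed as target, off-target or unresolved. For each sample, we will calculate f = target reads / total quality-filtered reads, with and without unresolved reads counted as target.
6. We will compare wells with background using apparent copies × f. This is only a sensitivity check, because purification and reamplification alter proportions. If differences disappear or f is low, we will redesign the primers around confirmed local sequences and retest.

Unsequenced samples will be reported as apparent copies, possibly inflated by non-specific amplification. These are not strict upper bounds, since extraction losses and missed variants lower counts. Because genes show only potential, we will also measure alkylsuccinates and benzylsuccinates. Genes and metabolites need not coincide, and the absence of either will not exclude degradation.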